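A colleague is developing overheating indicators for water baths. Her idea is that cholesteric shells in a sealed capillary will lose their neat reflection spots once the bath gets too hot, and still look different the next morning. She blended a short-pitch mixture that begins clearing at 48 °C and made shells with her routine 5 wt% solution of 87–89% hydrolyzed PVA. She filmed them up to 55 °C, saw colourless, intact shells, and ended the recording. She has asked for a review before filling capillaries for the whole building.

The recording ends before the most dangerous moment. An indicator read the next morning has to return from the isotropic phase, and shells in 5 wt% of 80–89% hydrolyzed PVA can break within seconds of that return. Being whole at 55 °C does not establish that they will survive it. Acetate groups might enter the isotropic liquid and be pushed out as order returns, exposing the interface, but that explanation is untested.

I recommend these steps, of which the first matters most.

1. Remake the shells with 5 wt% of highly hydrolyzed PVA in both the core and the surrounding water. Either 98% at 13–23 kg/mol or 99+% at 85–124 kg/mol is suitable. Dissolve it at about 90–95 °C and let it cool. Longer chains of the present grade will not help.
2. For this purpose, favour the 99+% option. It holds tangential anchoring until clearing, whereas 98% allows a few focal conic domains on the thin side that could confuse a reading.
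3. Confirm the clearing onset for each blend, then produce and anneal the shells below it so that unused indicators reflect uniformly.
4. Count the shells in one capillary and take it to 55 °C, approaching clearing at about 0.3 K/min.
5. Film from before cooling until room temperature, and count again. Birefringence should rise evenly, since separate bright islands tend to accompany failure. Repeat with a fresh capillary in a real bath.
6. Inspect the survivors the next day. Expect a fan texture with randomly oriented helices. It reorganizes very slowly, which suits her idea, but she should check how long it remains readable.

Evidence for survival is qualitative and covers only one family of short-pitch mixtures, so her own counts should decide whether to scale up. Repeated cycling is unproven, and triggered indicators should be replaced.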